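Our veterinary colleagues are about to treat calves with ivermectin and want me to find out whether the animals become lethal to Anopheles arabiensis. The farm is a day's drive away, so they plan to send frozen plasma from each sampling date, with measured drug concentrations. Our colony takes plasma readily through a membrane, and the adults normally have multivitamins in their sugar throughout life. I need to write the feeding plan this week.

The samples will have no red cells, whereas every bite on a calf includes them. Compared with whole blood, plasma weakens ivermectin's effect in An. dirus and strengthens it in An. minimus. That reversal is unexplained, so I can't even guess the direction for arabiensis. Eager feeding tells me nothing about it.

Frozen whole blood risks poor feeding, so I'll accept the plasma and add fresh, compatible red cells from untreated cattle to a hematocrit of 0.35. Meal concentration is then plasma concentration × 0.65. Equivalence to fresh blood is unproven, so I'll first compare the two in our colony at matched, partly lethal concentrations.

Lifelong vitamins worry me too, since extended supplementation can inflate the LC50, while a short course appears to aid survival with little distortion. Test adults will get 5% syrup with 5% sucrose for their first 48 hours, then 10% sucrose. They'll have only water for 16–20 hours before feeding at 5–7 days, and I'll follow engorged females for ten days on sucrose. As this schedule comes from other species, I'll check baseline mortality and LC50 against unsupplemented siblings.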